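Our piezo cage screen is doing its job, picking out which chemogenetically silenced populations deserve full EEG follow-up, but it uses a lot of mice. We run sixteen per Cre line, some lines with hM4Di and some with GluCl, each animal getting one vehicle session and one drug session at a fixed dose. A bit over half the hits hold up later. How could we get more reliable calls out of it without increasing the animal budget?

I'd use fewer mice per line, record each more often, and spend the savings on controls and retesting. Single sessions let ordinary daily variation pass as a hit.

1. Start with eight mice per line, after two or three days of habituation. For hM4Di, run three counterbalanced vehicle and drug pairs at the same clock time, at least 48 hours between injections.
2. Schedule GluCl separately. Ivermectin acts for days, so give vehicle first and compare several vehicle and treatment days, allowing about two weeks for washout.
3. Put four mice per line into shared, concurrent, receptor-negative control groups for each drug. CNO and ivermectin can both affect sleep, so hits must exceed the control response. Ivermectin alone can reduce sleep at 10 mg/kg i.p., making a population look sleep-promoting. Start at 5 mg/kg and check that it spares sleep in your controls.
4. Pool the remaining four per line to retest promising or borderline lines in fresh mice, adding a lower dose. Don't reject a GluCl hit for vanishing at 2.5 mg/kg, which may be too little to work.
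5. Fix one endpoint, time window and minimum effect beforehand, and exclude poor expression blind to outcome.

First, revisit your failed hits. Marginal effects suggest noise, while failures clustered under one drug suggest off-target effects. Large piezo effects that vanish on EEG suggest stillness scored as sleep, which repetition won't fix. Running your next EEG follow-ups inside the piezo cages tests that without extra mice.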